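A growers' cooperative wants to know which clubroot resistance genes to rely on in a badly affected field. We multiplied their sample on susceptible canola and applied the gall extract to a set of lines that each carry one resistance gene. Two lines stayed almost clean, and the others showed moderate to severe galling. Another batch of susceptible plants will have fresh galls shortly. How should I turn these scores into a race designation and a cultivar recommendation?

Hold the recommendation until you have tested separate isolates. One gall can contain several races, and its bulk score may match none of them.

The efficient route is to found each isolate on one infected host cell. Its thousands of spores usually produce nearly uniform offspring, and most pots become infected, whereas most single-spore attempts fail.

Take mature, sound galls at roughly five weeks and save some for DNA. Chop and digest them in protoplast buffer with 1% cellulase and 0.5% pectolyase, rocking for 90 minutes in darkness at room temperature. Pick unbroken, undivided cells and rinse away all visible free spores. Gently vortex each with small beads in 100 µL of water for about 12 minutes, and inoculate one pot of three six-day-old susceptible seedlings.

Five weeks later, screen with markers that are mixed in the parent. Confirm by 40× sequencing that about 1% or less of called SNPs are mixed. Then run several verified isolates per gall across your lines. Favour genes that hold against all of them, and warn the growers that rare races may have been missed.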